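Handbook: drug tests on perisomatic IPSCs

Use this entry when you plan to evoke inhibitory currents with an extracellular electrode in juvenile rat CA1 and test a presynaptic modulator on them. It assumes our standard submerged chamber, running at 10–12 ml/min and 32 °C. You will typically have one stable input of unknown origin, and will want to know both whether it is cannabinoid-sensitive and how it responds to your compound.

Identify the input first with a short WIN-55,212 pulse. Saving WIN for last needlessly delays that answer.

1. Record 5 minutes of baseline as your reference.
2. Give 1 µM WIN for just 2 minutes, because recovery from longer exposures is not established.
3. Average sweeps, including failures, since single responses fluctuate. Sensitive inputs fall by about 40%.
4. Wash for roughly 5 minutes. The IPSC recovers without a CB1 antagonist.
5. Confirm a stable return to baseline, so that lingering suppression is not credited to your compound. Discard recordings that never recover, and test the rest.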